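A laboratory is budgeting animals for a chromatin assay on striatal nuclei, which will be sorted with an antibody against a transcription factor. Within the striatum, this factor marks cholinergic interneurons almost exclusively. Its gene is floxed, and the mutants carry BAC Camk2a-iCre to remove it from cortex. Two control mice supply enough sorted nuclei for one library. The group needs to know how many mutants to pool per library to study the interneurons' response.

A nucleus is collected only if it retains the factor. If a fraction f of positive nuclei is cholinergic and a fraction r of those recombines, relative yield becomes 1 − f × r, assuming other cells are spared and old protein clears. This driver reaches roughly 80% of cholinergic interneurons, so expect a fifth of the yield or less, even without cell death. Pooling ten mutants might restore numbers, but would select the cells that escaped deletion. Sort on an independent cholinergic marker instead. Because r is thinly documented, first measure it in a ChAT-stained reporter cross.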